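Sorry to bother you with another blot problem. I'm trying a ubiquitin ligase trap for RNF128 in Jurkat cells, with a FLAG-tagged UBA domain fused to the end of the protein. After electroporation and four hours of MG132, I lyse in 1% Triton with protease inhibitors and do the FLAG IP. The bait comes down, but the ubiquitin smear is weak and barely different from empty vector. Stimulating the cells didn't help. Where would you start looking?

I'd start with the lysis buffer, because standard protease inhibitors don't stop deubiquitinases from stripping chains during the IP. Add fresh 20 mM NEM and 5 mM EDTA, keep everything cold, and bind for just one to two hours. Split one pellet with and without these additions, and blot input and IP for ubiquitin.

If the input smear is strong but the IP stays weak, check that the UBA is on the cytosolic C terminus, since RNF128's N terminus faces the lumen. Then consider whether too few healthy cells express it, in which case an inducible stable line should help.

Eluting with FLAG peptide will lower background, and a RING mutant trap will show which signal depends on ligase activity. If native capture still fails, try tandem UBA domains.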